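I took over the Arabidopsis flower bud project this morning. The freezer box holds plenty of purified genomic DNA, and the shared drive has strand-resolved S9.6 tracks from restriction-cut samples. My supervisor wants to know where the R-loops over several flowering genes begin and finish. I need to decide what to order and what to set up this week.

I will use TaKaRa mung bean nuclease, giving the DNA 5 U in 100 µl overnight at 37 °C. Our old tracks mostly stop at restriction sites, so they cannot supply these coordinates. I need the loose strand removed and the junctions cut, with the hybrid still there for S9.6 to bind, and this enzyme does that.

S1 tempts me because it cuts across from nicks, but I would risk wrong endpoints and poorer strand-specific maps. After cleanup, sonication, pulldown and sequencing, I will take clustered read starts as my population-level boundaries.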